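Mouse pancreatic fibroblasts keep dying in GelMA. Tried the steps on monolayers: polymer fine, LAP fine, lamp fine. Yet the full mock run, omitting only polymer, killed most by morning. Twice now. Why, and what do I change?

The likeliest killer is the radicals made when LAP and light meet, which neither produces alone. Pancreatic fibroblasts can die even at normally gentle doses, so preload them with the antioxidant N-acetylcysteine (NAC). Just before harvest, give them 5 mM in medium, from a stock adjusted to pH 7, for two hours at 37°C. More can protect less well. Wash three times with PBS, since antioxidant in the mixture can hinder gelation. Cut the exposure too, but optimize it in real gels, because GelMA consumes radicals and your mock may exaggerate the damage.

The other candidate is cumulative handling, since the full run may add detachment, time in PBS, cooling or drying that your single tests skipped. To separate them, split one harvest without NAC into four groups: plated directly, full mock with LAP but no light, full mock with light but no LAP, and full mock with both. Run live/dead staining the next morning.

- If only the combination dies, it is the photochemistry. For 10% GelMA, start with just 0.1 mg/mL LAP (0.01% w/v) at 405 nm and 5.5 mW/cm², measured at the sample. Cure cell-free gels for 30, 60, 90 and 120 seconds, then test cells at the two shortest times that give gels stable overnight at 37°C. Raise the LAP only if none set. If your lamp is 365 nm, LAP absorbs much more strongly there, so expect to need less exposure.
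- If all three mocks die, it is handling. Trypsinize briefly, neutralize and spin out the enzyme, and get cells from mixing to warm complete medium within ten minutes. Check that the LAP is made up in isotonic buffer near pH 7.4.
- If the directly plated cells also struggle, use a gentler harvest and an earlier passage, taken while subconfluent.

Cast the reduced-exposure gels on the same day, with and without pretreatment, so that you may have the fix along with the diagnosis. Keep them no more than 1 mm thick, add medium immediately, and change it after 15 to 30 minutes to remove leftover LAP and its products. Judge them by staining, since round cells may be either dying or yet to spread. Expect partial protection, with survivors forming networks within a week.

If every exposure that sets the gel still kills despite NAC, try a fresh, well-dialyzed GelMA batch, as poorly substituted material needs excessive curing. Failing that, collagen I at about 2 mg/mL avoids radicals altogether.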